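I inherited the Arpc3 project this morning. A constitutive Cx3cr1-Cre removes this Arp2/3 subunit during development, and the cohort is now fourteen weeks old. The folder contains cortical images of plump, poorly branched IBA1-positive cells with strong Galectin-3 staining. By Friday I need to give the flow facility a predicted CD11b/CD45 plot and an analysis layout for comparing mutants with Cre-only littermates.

Above all, I must see the whole CD11b axis before drawing a microglial gate. I'll take live CD45-positive singlets, remove anything bearing CD3, CD19, Ly6C or Ly6G, and mark background with a CD11b fluorescence-minus-one tube. P2RY12 and TMEM119 may drop too, so I won't require them.

The images tempt me to sketch one cloud brighter for both markers, but I learned that expectation from inflammation. Cells that grew up without Arp2/3 can look reactive while losing identity markers unevenly. My sketch will keep them CD45-low, with one group beside controls and another far down in CD11b. A standard gate could erase that second group.

If both appear, I'll calculate low/(low + high) per animal and record both intensities in each gate, which will also reveal any small CD45 increase.

This pattern rests on one model, so I want a check in our own tissue. I'll validate IBA1 against PU.1 in both genotypes, then count how many IBA1-positive cells retain CD11b. If IBA1 misses cells, parenchymal PU.1 nuclei become my denominator.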